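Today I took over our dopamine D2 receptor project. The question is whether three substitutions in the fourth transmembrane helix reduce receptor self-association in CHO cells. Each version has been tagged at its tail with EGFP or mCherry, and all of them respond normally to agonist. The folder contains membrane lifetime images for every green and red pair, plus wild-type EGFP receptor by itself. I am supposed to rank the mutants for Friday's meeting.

Ordinarily I would reference everything to wild-type EGFP, but that could rank baseline differences as association. A helix substitution can move the donor-only lifetime by a few tenths of a nanosecond, rivaling FRET itself, with signaling intact. How commonly is unknown, so I must check ours.

I will repeat the session with all four receptors, each expressed with and without its mCherry counterpart. Each receptor's efficiency will be 1 − τ(with)/τ(without), using its own amplitude-weighted membrane lifetimes. The ranking has to wait for those eight transfections.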